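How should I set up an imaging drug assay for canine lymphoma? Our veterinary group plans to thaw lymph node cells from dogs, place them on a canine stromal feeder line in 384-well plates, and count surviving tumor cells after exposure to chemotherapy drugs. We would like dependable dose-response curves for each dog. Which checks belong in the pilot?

Check the feeder beneath the tumor cells. Thawed human acute leukemia cells in fresh serum-free medium can detach immortalized mesenchymal stroma while stroma-only controls stay intact. In your system, that is a risk to test.

Split one thaw between fresh medium and medium conditioned on your feeders for three days, the latter making up one third of the final volume. This markedly reduces detachment with human AML. Image replicate cocultures at 24 and 96 hours, and discard potencies from strongly detached ones. Keep fresh medium if it holds, and switch if only conditioned medium does.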